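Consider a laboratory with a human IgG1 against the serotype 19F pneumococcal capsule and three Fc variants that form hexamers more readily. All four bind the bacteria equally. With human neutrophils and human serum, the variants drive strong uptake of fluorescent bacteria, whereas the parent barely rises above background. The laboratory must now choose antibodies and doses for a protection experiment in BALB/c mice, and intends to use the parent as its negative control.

Before choosing, repeat the assay with the recipient's complement. A parent that looks nearly inactive in human serum can drive uptake in mouse serum and protect mice, so an advantage of tens-fold may shrink to a few-fold.

Use 2.5% BALB/c serum, which is usually enough with human neutrophils, alongside 2.5% IgG/IgM-depleted human serum. Titrate each antibody twofold from 8 µg/mL and opsonize for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Each serum needs a no-antibody control, an irrelevant IgG1, and every candidate in heated serum (56°C, 30 minutes), which should abolish complement-dependent uptake.

Using raw mean fluorescence within each serum, divide the parent concentration by the variant concentration giving equal uptake. Choose animal candidates from the mouse curves and judge clinical promise from the human curves.

Evidence for this species difference is limited to one antibody family, and the assay cannot predict a protective dose. Test the parent at the variant's dose and threefold higher, measuring bacteremia and survival separately by sex.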